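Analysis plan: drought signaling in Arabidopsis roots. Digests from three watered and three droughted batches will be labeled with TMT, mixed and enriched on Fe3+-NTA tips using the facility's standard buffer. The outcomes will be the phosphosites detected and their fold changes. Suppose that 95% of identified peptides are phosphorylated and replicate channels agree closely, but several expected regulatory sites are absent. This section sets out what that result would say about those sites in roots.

We will not take that result to mean that the sites are unphosphorylated. Phosphopeptides bearing TMT can pass through Fe3+-NTA uncaptured, and neither quality measure would reveal this. The 95% describes only the eluate, and channels can agree because they are lost together after mixing.

Capture in root digests will therefore be checked before the study samples are used. A spare digest will be divided into labeled and mock-labeled halves. Equal amounts of each will be loaded in the facility's buffer and in 0.5% acetic acid, the latter on tips equilibrated with 0.5% acetic acid at pH 3.0. Flow-throughs and washes will be enriched again.

For each condition, we will divide the phosphopeptide signal recovered on this second pass by the total from both passes. Identification counts will not serve, since labeling itself alters them. Labeled standards added before versus after enrichment will give absolute recovery, including losses that a second pass misses.

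We will adopt the milder load if it loses less labeled material with acceptable specificity, set input from the labeled recovery, and report absent sites as not detected.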